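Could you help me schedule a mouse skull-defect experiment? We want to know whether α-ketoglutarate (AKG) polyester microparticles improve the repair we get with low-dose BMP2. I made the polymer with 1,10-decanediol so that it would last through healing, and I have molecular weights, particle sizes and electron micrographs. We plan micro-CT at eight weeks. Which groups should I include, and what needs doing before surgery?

Revisit the diol before booking animals. Decanediol particles can inhibit osteoblast differentiation and worsen macrophage inflammation, so your long-lasting carrier could oppose repair.

First, polymerize AKG 1:1 with the better-tolerated 1,8-octanediol under vacuum at 120 °C for 36 hours.

Next, because the diol ranking rests on limited culture work, confirm that your new particles raise alkaline phosphatase and mineralization. Check macrophage cytokines with and without lipopolysaccharide, expecting little change.

Then compare vehicle, particles, BMP2, and particles plus BMP2. Make the last two your primary comparison, since benefit from particles alone remains unproven.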